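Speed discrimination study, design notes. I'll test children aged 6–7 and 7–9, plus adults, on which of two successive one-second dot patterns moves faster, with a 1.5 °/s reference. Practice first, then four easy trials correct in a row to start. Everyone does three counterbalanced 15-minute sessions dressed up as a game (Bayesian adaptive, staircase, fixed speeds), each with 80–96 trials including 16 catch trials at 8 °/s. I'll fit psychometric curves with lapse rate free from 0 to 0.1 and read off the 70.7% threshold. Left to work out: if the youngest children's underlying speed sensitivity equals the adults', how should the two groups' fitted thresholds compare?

My first concern is that children's lapses could pass for poor sensitivity. At over five times the reference speed, the catch trials should be trivial for anyone with adult sensitivity, so their 48 presentations measure inattention fairly directly. The 0.1 ceiling, taken as an error rate, accommodates guessing on a fifth of trials. After practice, in short game sessions, I would roughly expect errors of 2–5%, so few children should exhaust that allowance. Counterbalancing spreads fatigue across methods, and about 200 other trials adequately constrain the curve.

I also wonder about reading off an absolute 70.7%. Without lapses, that lies 41% of the way from chance to ceiling, whereas with 5% lapses it lies 46% of the way. For ordinary slopes, this raises the threshold speed increment by roughly 10%, and by only a few percent with 2% lapses. That is small beside the usual spread between individuals, and reading from the fitted curve with its lapse term removed avoids it.

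With equal sensitivity, I therefore expect approximately equal fitted thresholds, with the children's more scattered and perhaps a few to ten percent higher. I would check for fits pinned at 0.1, but ordinary lapsing should not produce a large age gap.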